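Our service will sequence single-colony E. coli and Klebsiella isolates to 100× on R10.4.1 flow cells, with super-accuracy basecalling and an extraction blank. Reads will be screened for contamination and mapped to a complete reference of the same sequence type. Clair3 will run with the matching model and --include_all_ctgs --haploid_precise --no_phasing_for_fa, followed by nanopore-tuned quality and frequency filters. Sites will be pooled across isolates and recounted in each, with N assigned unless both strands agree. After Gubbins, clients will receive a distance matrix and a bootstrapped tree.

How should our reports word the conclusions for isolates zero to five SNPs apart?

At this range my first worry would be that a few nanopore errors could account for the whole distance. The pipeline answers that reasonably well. Filtering and strand agreement should remove many false calls. Does anything check for true variants that were never called, though? Every later step works from Clair3's list, so a SNP omitted in all its carriers silently shortens the distance, and bootstrapping cannot expose it.

One would expect a clean colony to give unambiguous calls, and only experimental evidence on Clair3, so far limited, suggests otherwise. Real SNPs with good depth and allele frequency can be classed as heterozygous and thrown out by --haploid_precise. The extent in your data is unknown, but calling the existing alignments with BCFtools and comparing actual sites would show it cheaply.

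I would make that second call routine and put both candidate lists through your recount before describing any pair as nearly identical. Those remaining at zero to five can be reported as follows: "Two-caller analysis detected X SNPs in the sequence compared, consistent with recent common ancestry. Further differences may exist, and conclusions about transmission require epidemiological evidence."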